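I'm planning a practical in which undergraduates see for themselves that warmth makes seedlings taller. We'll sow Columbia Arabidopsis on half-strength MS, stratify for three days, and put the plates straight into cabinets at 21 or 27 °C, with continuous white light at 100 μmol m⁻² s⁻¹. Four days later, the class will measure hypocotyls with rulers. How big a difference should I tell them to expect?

You're demonstrating one signal with a trait that also obeys a second. Holding the second equal in both groups makes the comparison fair, but its level can still decide whether there is much to see, and the best level may change with the growth schedule.

Your second signal is light. Columbia seedlings warmed from germination under continuous light that bright gain only about a fifth in length. On such short hypocotyls, rulers will hardly show it, and the class may decide that warmth does nothing. The photoreceptor CRY1 masks the response in these conditions, although, for unknown reasons, removing it lowers the percent response in dim light or after a cool start.

Pick intensity, schedule and day length as a set. To keep your four-day timetable, dim both cabinets to about 10 μmol m⁻² s⁻¹, where warm seedlings should be more than twice as tall as cool ones. If the lamps won't dim, grow all the plates at 21 °C for four days, then move half to 27 °C for four more. A week of 8-hour days can also work in bright light. Cabinets differ, so rehearse your choice with 30 seedlings per temperature before printing a figure in the handout.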